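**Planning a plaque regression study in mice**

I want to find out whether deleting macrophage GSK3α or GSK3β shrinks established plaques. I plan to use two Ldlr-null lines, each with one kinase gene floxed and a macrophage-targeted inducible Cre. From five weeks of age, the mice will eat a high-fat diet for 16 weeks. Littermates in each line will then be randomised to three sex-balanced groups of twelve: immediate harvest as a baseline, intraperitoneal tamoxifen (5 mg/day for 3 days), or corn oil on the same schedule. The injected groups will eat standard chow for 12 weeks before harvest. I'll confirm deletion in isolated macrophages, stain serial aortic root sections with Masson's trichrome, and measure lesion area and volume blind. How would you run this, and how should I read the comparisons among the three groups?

Because only the deletion groups receive tamoxifen, the drug could contribute to any difference. Sustained tamoxifen can lower cholesterol and slow atherosclerosis, and this dose is high. However, three injections should largely clear within a few weeks, leaving most of the 12 weeks drug-free, while both arms experience the large cholesterol fall caused by chow. Substantially shrinking plaques built over 16 weeks would require a large, lasting drug effect, and a modest one is more likely. The two lines also provide a check, since tamoxifen alone should affect both similarly.

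Deletion could also fade as unrecombined monocytes replace targeted macrophages. Plaque macrophages partly renew locally, and recruitment falls with lipid lowering, so an effect can plausibly persist. Still, interpreting a negative result requires confirming deletion at final harvest, ideally within lesions.

The study can run as planned, with weight and plasma cholesterol recorded and sections aligned to the valve leaflets. Within each line, oil versus baseline shows what chow and time do, which may be stabilisation rather than shrinkage. Tamoxifen versus oil estimates the added effect of deletion. Lesions smaller than both oil and baseline indicate deletion-enhanced regression, whereas lesions smaller than oil alone indicate only restrained progression. An effect that differs clearly between lines supports an isoform-specific role. Similar shrinkage in both would warrant tamoxifen-treated, Cre-positive, non-floxed controls before crediting both kinases.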